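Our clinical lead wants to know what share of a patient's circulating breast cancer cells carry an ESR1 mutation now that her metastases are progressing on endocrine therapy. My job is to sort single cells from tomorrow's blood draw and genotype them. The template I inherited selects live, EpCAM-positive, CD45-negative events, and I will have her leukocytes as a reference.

That share depends on which cells reach my plate. Some tumor cells wear CD45, possibly from leukocyte vesicles, and I cannot assume their genotypes match the rest. I'll therefore index-sort EpCAM-positive cells negative for a CD3, CD14, CD16, CD19, CD20 and CD56 pool, recording CD45 only as a label. Pool-positive, EpCAM-positive events go onto a second plate, because real tumor cells sometimes show CD3, CD14 or CD16. Purity is poorly established, so imaging and copy-number comparison with her leukocytes will decide what enters my denominator. I'll give mutation frequencies overall and by subset.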